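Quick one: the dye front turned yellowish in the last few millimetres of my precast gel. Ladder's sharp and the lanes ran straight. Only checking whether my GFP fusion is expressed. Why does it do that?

That's almost certainly just the bromophenol blue acting as a pH indicator. It is blue above about pH 4.6 and yellow by about pH 3, so the front has met a more acidic patch at the bottom of the gel, which can develop as the buffer ions redistribute late in the run. With a sharp ladder and straight lanes, your separation is fine, so carry on with the transfer or stain.

If it starts happening higher up, or the bands distort, make fresh running buffer and check that it matches the gel chemistry.

If you didn't boil the samples, try imaging the unfixed gel under blue light first. GFP often stays fluorescent in SDS, so you may get your answer straight away, although the folded fusion can run away from its predicted size.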